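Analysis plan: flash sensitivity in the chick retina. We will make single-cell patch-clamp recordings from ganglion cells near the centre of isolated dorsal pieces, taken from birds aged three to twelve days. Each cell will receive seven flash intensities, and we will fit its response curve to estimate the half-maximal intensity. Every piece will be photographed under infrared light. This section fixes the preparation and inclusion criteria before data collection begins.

Even a centrally patched chick cell can lose its light response to an edge injury, because spreading depression carries depolarisation across the piece. Corners tend to start these waves, so conventional notched squares could distort our curves. We will cut rounded, unnotched pieces about 2–3 mm across from areas that never folded, accepting smaller ones to avoid folds. Photographs will document the outlines. Because rounding is supported only by practical observation, we will also repeat a reference flash and exclude runs with unstable responses or an advancing milky front.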